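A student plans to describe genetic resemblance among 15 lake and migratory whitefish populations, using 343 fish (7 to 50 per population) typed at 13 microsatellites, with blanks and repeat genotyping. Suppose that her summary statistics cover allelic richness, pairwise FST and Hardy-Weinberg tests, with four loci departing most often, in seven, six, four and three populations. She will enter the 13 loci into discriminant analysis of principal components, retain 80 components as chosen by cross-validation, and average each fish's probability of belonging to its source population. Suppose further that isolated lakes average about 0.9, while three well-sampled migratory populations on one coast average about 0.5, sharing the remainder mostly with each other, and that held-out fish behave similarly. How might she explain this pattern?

Membership probabilities measure how well multilocus genotypes distinguish the sampled populations. Isolated lakes drift independently and acquire distinctive allele frequencies, whereas migratory populations along one coast can exchange spawners or retain recent common ancestry. The pattern fits that biology, provided the analysis and genotyping have not created it.

Overfitting is one possibility, since 80 components is generous when some populations contain only seven fish. However, the number was chosen by cross-validation and held-out fish behave similarly, so memorisation cannot explain much of the gap between 0.9 and 0.5. Estimates for the smallest samples remain imprecise, but the three coastal populations are well sampled.

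The laboratory steps could also do more than intended. Preservation and extraction can leave degraded DNA that loses long alleles, primers can miss alleles with altered binding sites, and dye labels and capillary runs can shift apparent sizes. Blanks and repeats address contamination and inconsistent calls, although a true null allele fails reproducibly. The four loci with recurrent Hardy-Weinberg departures could therefore carry nulls, especially if they show heterozygote deficits. To produce this result, though, the errors would have to override nine better-behaved loci and selectively blur three geographical neighbours. Nulls usually alter assignment only modestly, and rerunning without those four loci would check this, allowing for a small loss of resolution.

She can reasonably explain the pattern as strong differentiation of the lakes through isolation and drift, with weak differentiation among the coastal populations through gene flow, recent shared ancestry or both. Past stocking could contribute if records support it. Low pairwise FST among the three, and higher FST with lower allelic richness in the lakes, would reinforce this reading. A mean of 0.5 exceeds the roughly one-third expected for three indistinguishable populations, suggesting some remaining structure, but it does not mean that half the fish are migrants.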